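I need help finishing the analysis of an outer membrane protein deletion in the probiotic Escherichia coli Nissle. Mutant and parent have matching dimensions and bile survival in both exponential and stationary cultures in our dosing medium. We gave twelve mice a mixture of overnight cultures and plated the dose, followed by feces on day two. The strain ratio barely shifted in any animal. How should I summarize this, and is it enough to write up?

Yes, you can write it up with the standard analysis. Overnight dosing can understate an envelope gene's role when the mutant is misshapen or fragile during growth but recovers once growth stops. Your mutant matches its parent in shape and bile survival in both phases, in the relevant medium, so you have no sign of a weakness that overnight culture would conceal. I would not use more mice on an exponential-phase group.

For each of the twelve animals, divide mutant colonies by parent colonies in the feces, correcting for dilution. Divide that figure by the same ratio from your plated dose to get the competitive index. Average the log indices, calculate a 95% confidence interval, and convert back to the original scale. Plot every mouse alongside that geometric mean.

Provided the interval is tight around one, say that the deletion had little effect on day-two fecal recovery with stationary-phase inocula. Note that exponential-phase inocula were not tested, and include your imaging and bile data to show why the design was reasonable.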